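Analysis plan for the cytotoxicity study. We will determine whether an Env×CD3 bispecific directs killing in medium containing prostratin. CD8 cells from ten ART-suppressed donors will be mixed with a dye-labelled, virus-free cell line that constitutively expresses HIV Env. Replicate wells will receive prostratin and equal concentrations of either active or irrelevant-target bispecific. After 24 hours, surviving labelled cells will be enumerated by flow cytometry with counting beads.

The primary endpoint will be specific killing, calculated per donor as 100 × (1 − T/C), where T and C are median surviving target counts with active and control bispecific. A signed-rank test will compare the paired donor values.

PKC agonist pretreatment can mask killing when the endpoint is HIV RNA released on re-stimulation, because the agonist alone may depress that response. Here, targets are counted directly, and no provirus has to respond again. The matched comparison therefore answers our question, and we will pool donors without adding vehicle or prostratin-only arms.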